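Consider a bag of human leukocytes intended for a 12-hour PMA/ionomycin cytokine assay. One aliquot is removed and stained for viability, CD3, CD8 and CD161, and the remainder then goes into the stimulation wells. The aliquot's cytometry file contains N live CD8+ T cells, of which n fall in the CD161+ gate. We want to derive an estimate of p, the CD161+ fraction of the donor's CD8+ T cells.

The natural first estimate is n/N from surface staining. To justify it, let r be the probability that a CD161+ cell retains detectable surface protein. With negligible background, the expected count is Npr, so n/N estimates pr. PMA/ionomycin pushes r well below one, apparently through internalization, and staining with DX12 after permeabilization is then needed to recover signal. This aliquot, however, was removed before stimulation began. Its cells are resting, r is approximately one, and pr reduces to p. We therefore keep the ordinary surface measurement and report n/N.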